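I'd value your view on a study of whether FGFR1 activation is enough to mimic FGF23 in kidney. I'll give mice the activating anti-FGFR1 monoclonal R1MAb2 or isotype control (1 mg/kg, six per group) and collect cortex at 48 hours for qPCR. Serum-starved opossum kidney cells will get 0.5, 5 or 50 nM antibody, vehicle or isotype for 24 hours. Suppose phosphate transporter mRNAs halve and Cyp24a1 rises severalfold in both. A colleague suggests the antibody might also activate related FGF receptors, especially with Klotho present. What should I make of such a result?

The amounts are a useful starting point. A 25 g mouse receives 25 µg of antibody, or about 170 pmol. Spread through a few millilitres, that gives roughly 50 to 100 nM in plasma, with less in tissue. IgG generally persists for days and can reach the basolateral tubular surface without being filtered. Your culture doses therefore cover a sensible range, and 24 to 48 hours is ample for these mRNAs to change.

For your colleague's explanation to hold, the antibody would have to bind and activate FGFR3 or FGFR4 appreciably at these nanomolar concentrations. Klotho helps FGF23 bind receptors by gripping the hormone's tail, but an antibody recognises its own epitope and gets no equivalent help. Cross-reactivity is not impossible, but Klotho gives little reason to expect it from an FGFR1-selective monoclonal. A response at 0.5 or 5 nM would make weak cross-binding less likely still. A flat or reduced response at 50 nM could simply reflect saturation or less efficient receptor bridging.

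A more plausible complication is that FGFR1 activation in bone can raise FGF23 itself. Forty-eight hours is long enough for that hormone to contribute substantially to the mouse result, including through other renal FGF receptors. The cultured cells address this, because they have no bone source of FGF23 and no serum supplying it. Their response shows that the antibody can act directly on kidney epithelium.

I would take the combined result as good evidence that FGFR1 activation is sufficient to reproduce these transcriptional effects of FGF23. It would not show that FGFR1 is the only receptor FGF23 uses, or that the mouse response is entirely direct. Measuring serum intact FGF23 would help with the latter question, and FGFR1 knockdown in the cells would settle your colleague's concern if required.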